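Can a product appear after its reaction is supposedly over? When an enzyme adds two hydroxyl groups to arginine, the doubly modified product can decay in the protein-free sample. Singly modified forms build up, probably from that decay, and a late analysis can make an orderly enzyme seem indiscriminate.

The general point is that removing whatever made a compound does not ensure that the compound will last.

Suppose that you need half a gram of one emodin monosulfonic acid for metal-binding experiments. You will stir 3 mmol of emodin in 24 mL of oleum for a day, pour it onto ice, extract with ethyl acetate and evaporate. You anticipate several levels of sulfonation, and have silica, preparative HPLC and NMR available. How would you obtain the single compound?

Here too, products are taken away from the agent that formed them without being made inert, so the most heavily modified may slip back to simpler forms. The parts match as follows.

- Removing the enzyme corresponds to quenching the oleum.
- Doubly hydroxylated arginine corresponds to di- and trisulfonated emodin.
- Singly hydroxylated arginine corresponds to the monosulfonic acid.

The match is one of pattern, since emodin presumably reverts by acid-catalysed hydrolysis. The goals also differ. An enzymologist hurries to preserve the original mixture, whereas you would waste future product by separating it early.

You could not deduce where the reversal ends, so learn this fact. In acetonitrile/hexane at room temperature, the crude settles on one stable monosulfonic acid within about three hours, leaving no disulfonated isomer behind. Take an initial spectrum, then stir all the crude under those conditions, without first neutralising or exhaustively drying it. Follow it at one and three hours with an internal standard. Include both liquid layers and any solid, so that movement between phases is not mistaken for conversion. When the extra sulfonation has gone, purify on silica using 10:1 ethyl acetate/ethanol.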